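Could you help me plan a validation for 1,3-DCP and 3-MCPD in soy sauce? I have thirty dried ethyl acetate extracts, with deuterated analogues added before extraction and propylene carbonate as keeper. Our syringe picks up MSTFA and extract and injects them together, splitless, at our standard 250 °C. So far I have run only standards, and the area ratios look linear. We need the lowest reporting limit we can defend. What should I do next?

Settle the inlet temperature before using those extracts, because 250 °C is probably costing you signal. The liner is your reaction vessel, and MSTFA, which boils near 130 °C, is likely swept out before it finishes reacting. Your ratios hide this because the deuterated compounds suffer equally.

1. Reset the inlet to 100 °C, with the oven at 60 °C, helium at 1.5 mL/min and 60 seconds splitless. Keep the propylene carbonate and fit a deactivated retention gap. Draw 1 µL of MSTFA, 0.2 µL of air and 1 µL of sample.

2. Make a fully reacted reference from equal volumes of standard and MSTFA, held at 70 °C for 60 minutes. Leave the septum unpierced so the derivatives cannot escape.

3. Divide each co-injection area by the reference area, corrected to the same injected amount. This apparent yield covers reaction and transfer together. Expect a third to a half.

4. Try 70, 100, 130, 180 and 250 °C, about four times each. Choose on the limiting analyte's yield and precision, never on isotope ratios. Going too cold impairs reaction and transfer and adds scatter.

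5. If your inlet is programmable, ramp from 60 to 250 °C at 2 °C/s with 120 seconds splitless. That may give around four-fifths for 1,3-DCP and half for 3-MCPD.

6. Continue adding both analogues before extraction, and inject calibrants exactly like samples. Partial conversion can then give accurate concentrations.

7. Check soy sauce spiked at your reporting limit. Follow high standards with blanks, since a cool inlet can collect keeper and residues.

Should you need complete conversion, react in vials at about 70 °C for at least 45 minutes, after which a hot inlet is fine. The evidence for the cool setting is narrow and other labs' results are mixed, so let your own scan decide.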